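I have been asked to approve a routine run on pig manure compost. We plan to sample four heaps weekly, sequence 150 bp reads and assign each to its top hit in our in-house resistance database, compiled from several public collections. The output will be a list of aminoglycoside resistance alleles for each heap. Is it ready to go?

I hesitate over treating every database name as a distinct gene. If a sequence is stored again in shortened form under another name, reads tie between the copies and one gene comes out as several. CARD v3.1.4 does this with OXA-4, parts of which appear as OXA-33 and OXA-140.

I don't know that our aminoglycoside entries include such copies. If they do, the heaps will seem to hold too many alleles, each too scarce.

Before approving, I will align each family's entries and compare lengths and identity, which should settle it. Any contained entry will be merged with its full-length allele, keeping all candidates if several contain it. I won't assume the family's commonest member. I will also retain tied hits and add an assembly step, so that we list an allele only when a complete gene distinguishes it.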